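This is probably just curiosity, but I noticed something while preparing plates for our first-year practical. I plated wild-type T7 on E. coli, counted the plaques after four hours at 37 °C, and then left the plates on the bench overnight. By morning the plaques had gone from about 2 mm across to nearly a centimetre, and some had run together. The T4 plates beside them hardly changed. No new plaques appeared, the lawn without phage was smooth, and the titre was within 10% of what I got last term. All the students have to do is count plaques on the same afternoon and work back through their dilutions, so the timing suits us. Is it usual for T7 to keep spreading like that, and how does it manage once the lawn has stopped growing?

Yes, that's entirely usual. T7 is well known for plaques that keep expanding long after those of most other phages have stopped, and nearly a centimetre by morning is unremarkable.

The cells in a mature lawn have largely stopped dividing, but they are still alive and have some capacity to make protein, which T7 is unusually good at exploiting. It probably helps that it has a small genome, encodes its own RNA and DNA polymerases, and gets most of its nucleotides by breaking down the host chromosome. Its small, short-tailed particles also diffuse readily through soft agar, so even modest bursts keep the edge moving. Your four-hour lawn probably had some growth left in it too.

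T4 is a bulkier particle and depends much more on well-fed hosts. Its bursts shrink sharply as the lawn matures, and repeated infection of the same cell delays lysis, so its plaques stay small.

Your afternoon count should work just as planned. Aim for a dilution giving roughly 20 to 100 plaques so that they stay separate, and refrigerate or photograph any plates that can't be counted that day. A spare pair of T7 and T4 plates, with the plaque edges marked on the base and then left out overnight, would make a nice demonstration for the students.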